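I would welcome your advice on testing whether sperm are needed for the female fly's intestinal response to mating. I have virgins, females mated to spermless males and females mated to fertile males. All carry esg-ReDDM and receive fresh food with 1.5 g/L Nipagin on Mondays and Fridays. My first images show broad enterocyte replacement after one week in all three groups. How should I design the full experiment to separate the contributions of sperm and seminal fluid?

Establish a low virgin baseline before scaling up. Full replacement ordinarily needs some four weeks, so your images suggest that something else is driving renewal.

Virgin vials can become coated in microbial slime on ordinary preserved food, and microbial stress activates gut stem cells. The likely reason for the coating is the absence of larvae. If so, your spermless group is vulnerable too. Raised renewal in those two groups could conceal the mating response or falsely suggest that seminal fluid is sufficient. More replication would fix neither error.

1. Pilot all three groups at your planned density and temperature on the current schedule. Check daily for a wet-looking, mucous layer.
2. If any develops it, give every group about 3 g/L Nipagin with matched solvent. Replace all food every 24 to 48 hours, and more often if the layer comes back.
3. Confirm clean surfaces, normal survival and normal laying for each group. Support for this dose is informal, and Nipagin can change the gut microbiota. It is unnecessary where food stays clean and virgin renewal is low.
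4. Note surface condition at each change, exclude slimy vials under a rule fixed beforehand, and give the exclusions for all three groups.
5. Measure labelled enterocytes and phospho-histone H3 at set times after observed matings. Compare each mated group with virgins, and the two mated groups with each other, using ratios with vials as replicates.
6. Include your present regime for every group in the first repeat. If virgin renewal declines on clean food and separates from that of fertile matings, husbandry probably explains your first images.

Should everything remain low, check the matings, the time point and whether the strain responds. Interpret the spermless group once fertile mating clearly exceeds a clean virgin baseline, and call two groups equivalent only if the confidence interval excludes a meaningful difference.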